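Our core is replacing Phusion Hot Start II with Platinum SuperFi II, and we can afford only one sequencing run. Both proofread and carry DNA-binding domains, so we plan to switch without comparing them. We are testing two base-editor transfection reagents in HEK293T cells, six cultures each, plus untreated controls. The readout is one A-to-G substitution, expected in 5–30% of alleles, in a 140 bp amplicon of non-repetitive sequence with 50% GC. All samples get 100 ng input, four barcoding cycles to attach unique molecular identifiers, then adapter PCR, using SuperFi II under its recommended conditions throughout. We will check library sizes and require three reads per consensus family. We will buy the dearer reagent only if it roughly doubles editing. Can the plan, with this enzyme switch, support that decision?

The first thing I'd wonder about is polymerase error, but you're looking for 5–30% editing, and either enzyme should miscall that base orders of magnitude less often. The untreated cultures will show the background anyway. Could the two enzymes differ in slippage or on difficult templates, despite their similar design? They could, but 140 bp of non-repetitive sequence at 50% GC gives little opportunity for it.

What about favoring one allele? The products differ by one internal base, and counting families largely removes unequal amplification after tagging. The editor's inosine intermediate could trouble a proofreading enzyme, but replication and repair convert that into an ordinary G in dividing cells, and both arms share the same chemistry.

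Barcoding is where the switch could matter more, since a different buffer and annealing behavior could change how many families reach three reads. Let's put numbers on that. Your 100 ng holds about 30,000 haploid genome equivalents. Four cycles can give one original molecule several identifiers, so families aren't all independent, but that applies equally to edited and unedited alleles. Even if you recovered only 1,000 independent molecules, about 3% of the input, you'd measure 5% editing with a standard error of about 0.7 percentage points per culture. That easily separates 5% from 10%. Outright failure, or primer dimers abundant enough to swamp the run, should show in your size check before you pay for sequencing.

That leaves variation between transfections. If it were 25% of the mean, six cultures per arm would give roughly 15% uncertainty on the ratio, small beside a doubling. And since both arms use SuperFi II, nothing in that ratio depends on matching what Phusion would have given.

So yes, the plan can support the purchasing decision. Switch enzymes and run it as designed.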